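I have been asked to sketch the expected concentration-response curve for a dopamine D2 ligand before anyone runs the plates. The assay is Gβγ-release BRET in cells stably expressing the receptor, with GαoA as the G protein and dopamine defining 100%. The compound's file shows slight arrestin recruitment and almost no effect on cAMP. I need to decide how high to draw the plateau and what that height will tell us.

Each receptor activates many G proteins, and D2 couples so efficiently to GαoA that feeble activation can saturate the sensor. I will therefore draw the plateau at 95-100% of dopamine, despite the cAMP result. An intermediate guess could fall 30 points short. That height cannot rank efficacy, so I will use Gαi1 or arrestin for that, and judge bias by comparing dopamine-normalised transduction coefficients, log(τ/KA), across pathways. Results differ between labs, so I must check whether the weak agonist aripiprazole also matches dopamine in our cells.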